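Washed red cells can leak hemoglobin just sitting in warm saline. According to my reading, a little protein steadies them, probably by coating membranes and plastic. A test protein may thus prevent some lysis while causing some, and score zero against saline. Albumin makes a fairer blank.

I also read about S-nitrosocysteine, a nitric oxide donor that people let decay to make a negative control. In brain slices the leftovers can shut down receptor signaling, probably through unidentified products, which would mask inhibition by the fresh compound. Both blanks were chosen for what they lack, and both move the readout anyway.

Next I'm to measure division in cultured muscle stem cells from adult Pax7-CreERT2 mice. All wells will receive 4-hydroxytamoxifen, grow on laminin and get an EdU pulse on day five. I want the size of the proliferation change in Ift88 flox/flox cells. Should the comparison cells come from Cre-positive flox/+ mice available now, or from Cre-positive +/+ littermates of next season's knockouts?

The flox/+ cells would stand where the saline and the old donor stand. They lack the full knockout, but induction still takes an allele away. If that nudges division in the knockout's direction, I'll underestimate the change. I have no reason to expect anything as drastic as the spent donor, though, as a half dose should fall somewhere between normal and null.

In living adult mice, removing one Ift88 allele from these cells can reduce ciliation and muscle regeneration, so heterozygous controls diminish the apparent knockout effect. Whether proliferation in a dish follows suit is something I can only suspect.

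I'll wait for the Cre-positive +/+ littermates, which, like albumin, match the incidental conditions. Their cells will get identical induction, and flox/+ cultures will run as a separate third group. Starting with at least four donor mice per genotype, I'll compare EdU labeling and the percentage of cells with a stained ciliary shaft, treating each mouse as one replicate.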